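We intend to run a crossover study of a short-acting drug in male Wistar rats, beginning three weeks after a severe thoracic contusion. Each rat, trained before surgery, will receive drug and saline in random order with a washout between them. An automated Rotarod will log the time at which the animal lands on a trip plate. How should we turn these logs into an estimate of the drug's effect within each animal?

The trip plate fires identically for a rat that never grasps the rod and one that tries and falls at once. After this injury, a third to a half may not grasp.

Write each reading as Y = A × T, where A is 1 for an attempt and 0 otherwise, and T is the time the rat could manage. The paired difference is A(drug) × T(drug) − A(saline) × T(saline). A rat capable of 30 s on both days, but attempting only on drug, thus shows a 30 s benefit. Pairing does not remove A, so you must observe it.

Define an attempt as a forepaw grasp, fix the analysis rule beforehand and have every trial scored blind from video. Report non-attempts by treatment and week, and compute the differences with and without pairs containing them.

When A is 0, T may also be near zero, so exclusion needs evidence. Check whether non-graspers succeed within a fixed number of retries, or match successful rats in that week's locomotor score, weight, pain signs and grip. If so, first try treating persistent non-attempts as missing. Otherwise, keep their zeros in the main estimate.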